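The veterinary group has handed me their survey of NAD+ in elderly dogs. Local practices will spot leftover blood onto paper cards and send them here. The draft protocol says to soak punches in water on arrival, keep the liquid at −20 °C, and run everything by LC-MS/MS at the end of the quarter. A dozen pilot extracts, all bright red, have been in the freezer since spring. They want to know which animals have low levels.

The wait in water is what I most need to change. I expect losses on paper, around 40% in two days on untreated cards at room temperature, so it is tempting to call every result a minimum. But NAD+ in frozen water eluates can increase about 1.5- to 2.7-fold, which could make a low dog look normal. Surviving enzymes probably make it from related metabolites. The red colour tells me protein came off the paper, so enzymes may be active.

My protocol will have four steps.

1. I will supply guanidinium-coated cards, such as DMPK-B, have them refrigerated, and extract promptly. Even these can lose about a fifth in a month in the fridge.
2. I will elute in water containing labelled internal standard, then either inject immediately or add two volumes of acetonitrile before freezing. For 100 µL of eluate, that means 200 µL.
3. I will test card storage and extract storage separately, for our real shipping and freezer times, using several dogs, including some with low NAD+. Stability is 100 × stored concentration / initial concentration. I will accept 85–115%, so that a gain fails just as a loss does.
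4. I will compare the complete procedure with blood from the same draw extracted at once, paying most attention to values near the vets' cutoff.

I cannot use the pilot tubes to clear any dog. Each reading is roughly true concentration × card retention × uncorrected extraction recovery × fold change in the eluate, and that last term varies too much for a standard correction. Late additions of solvent or internal standard will not help, nor will new calibrators. I will request new blood, unless there are spare spots whose storage I can validate.

The evidence for this rise is thin and comes from healthy humans, so my checks must establish what happens in dogs. I cannot assume that −80 °C would prevent it either.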